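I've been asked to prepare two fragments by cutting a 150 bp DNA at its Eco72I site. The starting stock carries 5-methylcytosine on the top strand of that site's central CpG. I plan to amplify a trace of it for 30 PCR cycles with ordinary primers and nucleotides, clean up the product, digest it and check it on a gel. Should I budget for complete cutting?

One methylated strand would matter if I were digesting the stock itself, since short hemimethylated duplexes are only partly cut after 16 hours with 1.8 units of Eco72I per pmol. But my substrate will be PCR product. Ordinary primers and nucleotides put no methyl groups on the copies' cytosines, and the original template will be a negligible share of the DNA. Unmethylated sites cut completely, so I need no methylation controls or yield correction. I'll run the usual digest, look at the gel and budget for full conversion to the two fragments.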